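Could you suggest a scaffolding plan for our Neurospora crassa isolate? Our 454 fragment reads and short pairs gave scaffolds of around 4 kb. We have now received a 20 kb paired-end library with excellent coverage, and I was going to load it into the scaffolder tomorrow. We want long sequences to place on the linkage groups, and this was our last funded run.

Save that library for the second round. Its pairs span about five scaffolds, so even excellent coverage can leave adjacent pieces in interwoven chains and inflate the assembly. You can get the missing mid-range links without another run. Align your scaffolds to an independent assembly of a close, collinear N. crassa strain, finished or not. Join those that anchor uniquely and consecutively on one of its scaffolds, asking for two pieces of evidence per join. Transfer order and orientation without importing any sequence. Add the 20 kb pairs once that is done.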